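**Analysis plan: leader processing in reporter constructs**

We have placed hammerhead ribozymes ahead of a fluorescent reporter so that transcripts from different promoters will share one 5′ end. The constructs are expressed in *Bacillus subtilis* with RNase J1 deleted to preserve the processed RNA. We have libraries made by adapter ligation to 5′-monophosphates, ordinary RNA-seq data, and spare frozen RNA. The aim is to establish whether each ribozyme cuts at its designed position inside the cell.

We will not equate a ligation peak with a cut. Hammerheads leave 5′-hydroxyls, which these libraries cannot capture. In this host, the hydroxyl ends made by the glmS ribozyme and EndoA lose two nucleotides to an unidentified activity that leaves a monophosphate. Numbering the first nucleotide after the designed cut +1, we therefore predict that an accurate ribozyme will give little signal at +1 and a peak at +3. Read literally, that pattern would make us reject a working construct.

1. We will divide each position's count by the 90% winsorized mean of the 50 nt downstream, skipping the nearest two. Candidates must exceed a ratio of 7.5 and 10 reads per million coding-sequence reads.
2. We will examine neighboring peaks before merging, since repeated trimming can turn one cut into several peaks.
3. As the deciding measurement, we will locate the original 5′ ends by end-enriched sequencing with cDNA circularization, which ignores phosphorylation state. Kinase-treated ligation libraries should also recover these ends.
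4. We will map upstream 3′ ends in a host lacking the four known 3′ exonucleases, removing cyclic and 3′ phosphates before ligation.
5. We will assign the cut where the ends from steps 3 and 4 abut. A monophosphate peak 2 nt downstream will be classed as trimmed. Abutting ends that both ligate without treatment will instead support an untrimmed cut by another enzyme.
6. We will check that the upstream end stays fixed and that inactivating the ribozyme removes both original and shifted ends, after normalizing to local RNA abundance.

Extending this shift to hammerheads is an inference, which steps 3 to 6 test. We will not convert peak heights to cleavage efficiencies, because the trimmed fraction is unknown, or assume the same offset in wild-type hosts.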